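How much does a result prove by passing its own checks?

Microscopists measure how quickly fluorescence fades in the retina. In dim images, adding up a whole cell's photons before fitting gives longer lifetimes than fitting small neighbourhoods, perhaps because sparse data underrepresent the slow end of the decay. Either method can show an excellent fit while disagreeing with the other.

Modellers predict the shapes of cyclic peptides by simulation. Several runs may settle on one incorrect shape, since leaving it requires adjacent backbone angles to flip together, which none of them manages. In both fields, the reassuring check keeps constant the very thing on which the answer depends.

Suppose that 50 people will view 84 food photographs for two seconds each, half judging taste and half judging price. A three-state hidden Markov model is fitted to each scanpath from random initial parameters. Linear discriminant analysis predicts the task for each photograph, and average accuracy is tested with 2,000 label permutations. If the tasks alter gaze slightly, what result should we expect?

Every permutation reuses the same fitted models, so variation from fitting never enters the p-value. The seed occupies the position of the pooling method or simulation protocol, and the permutation test that of the good fit or the agreeing runs.

Expect accuracy near or a little above chance, shifting by up to four or five percentage points between seeds, even when averaged over photographs. One analyst could conclude that gaze reveals the task, and another, with identical data, that it does not. Unlike the lifetime difference, this is no steady offset that could be measured once, so its spread must be sampled.

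Select at least ten seeds beforehand, and refit all the models under each with consistent state ordering. Repeat the cross-validation, learning the scaling, first principal component and classifier from training data alone. Repeat the permutations too, at participant level. They should average about 50%, and a much higher figure calls for a search for leakage. Report each seed's mean and median accuracy, empirical chance level and p-value. Never select the best run, and state that the result is fragile if significance changes among them.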